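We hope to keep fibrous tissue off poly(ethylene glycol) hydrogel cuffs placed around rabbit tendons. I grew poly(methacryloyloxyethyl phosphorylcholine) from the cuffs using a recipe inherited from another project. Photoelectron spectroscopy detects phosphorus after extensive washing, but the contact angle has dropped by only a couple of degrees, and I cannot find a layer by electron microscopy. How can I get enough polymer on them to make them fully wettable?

You may already have the coating you need. Phosphorus that survives washing, with little change in wetting and no visible layer, fits a brush a few nanometres thick. That can be enough to prevent encapsulation. Pushing growth until water spreads completely can produce a rough, micrometre layer that scars much more than an uncoated cuff.

1. Look for free initiator in your recipe. It limits chain length, and you want one mole for every ten moles of monomer.
2. On the next run, obtain conversion from the loss of vinyl NMR signal against an internal standard. Multiply it by the ratio of monomer to free initiator, aiming for about ten repeat units.
3. Profile coated and bare cuffs optically without changing the settings. Keep batches that are no rougher than bare gel, and use more free initiator if roughness climbs severalfold.

Support for this approach comes from the mouse peritoneum, and roughness has not been isolated as the cause. Compare capsules around coated and bare cuffs in a rabbit pilot before committing.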